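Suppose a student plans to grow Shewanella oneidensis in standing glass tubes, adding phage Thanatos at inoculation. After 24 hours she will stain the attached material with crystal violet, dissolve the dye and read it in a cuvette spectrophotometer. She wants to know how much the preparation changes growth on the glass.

**What is the usual baseline, and its flaw?** It is heat-killed stock, which may itself add biofilm, masking stimulation and overstating reductions.

**What should she divide by?** She should use tubes given an equal volume of plain medium, reporting blank-corrected live/medium and heated/medium ratios.

**Why keep the heated tubes?** Labs get differing results, so she must test her own stock. If heated/medium stays near one across three independent experiments, either baseline serves. Otherwise, she reports live phage against both, with medium as the main reference.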